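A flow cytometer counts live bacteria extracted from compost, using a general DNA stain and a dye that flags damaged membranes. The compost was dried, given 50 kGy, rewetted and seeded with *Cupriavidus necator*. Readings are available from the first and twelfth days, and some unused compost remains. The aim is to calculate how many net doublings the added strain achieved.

The stains ignore identity, so the reading is N = I + S, inoculant plus radiation survivors. Even this dose cannot guarantee that S starts at zero. While nutrients last, S = S0 × 2^(t/d), where t is time and d is doubling time, so an undetectable S0 can eventually dominate.

Thus log2(N/N0), with N0 the starting count, describes the inoculant only if S stays negligible. That is hard to predict, so rewet replicate unseeded portions and measure them throughout twelve days of matching incubation. If live cells appear, autoclave the compost, retest and repeat the experiment.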